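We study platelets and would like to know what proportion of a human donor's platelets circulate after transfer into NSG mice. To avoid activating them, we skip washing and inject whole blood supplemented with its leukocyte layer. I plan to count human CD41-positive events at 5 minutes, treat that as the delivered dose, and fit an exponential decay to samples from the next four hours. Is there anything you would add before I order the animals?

I would replace both the reference and the fit. Some human cells are already lodged outside the circulating pool at 5 minutes, so that count underestimates what you delivered. In unwashed blood rich in leukocytes, platelets behave much like red cells, which tend to climb past their 5-minute level for 2–4 hours. Your graph will probably go upward from its first point, and a decay constant fitted to it would not describe survival.

Spike each dose with about 20 µl of washed fluorescent mouse red cells. Measure human platelets per tracer cell in the syringe mixture and in every bleed, using settings that capture both cell sizes. The blood ratio divided by the syringe ratio is the proportion you want. Present it with the raw and normalized counts, and keep doses and body weights matched.

Begin with a few mice sampled at short intervals from 1 minute to find the minimum. The rebound has been little studied and its size varies. If platelets rise while the tracer stays level, reentry is the likely explanation.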